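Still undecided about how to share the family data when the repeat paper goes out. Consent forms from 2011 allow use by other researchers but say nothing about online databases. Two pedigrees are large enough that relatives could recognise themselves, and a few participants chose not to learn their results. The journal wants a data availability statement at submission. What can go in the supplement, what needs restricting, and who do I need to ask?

I'd put only aggregate results in the supplement and deposit individual data under controlled access, if your ethics committee agrees. Consent to use by other researchers can often support that, but is unlikely to cover open posting.

- The supplement can hold methods, primers, code, summary statistics and allele distributions, with small groups pooled (fewer than five is a common threshold).
- Restrict individual repeat lengths, haplotypes, sequence data, clinical details and family links. EGA or dbGaP would suit, with an agreement forbidding re-identification and recontact.
- Keep the full versions of the two large pedigrees restricted too. If a figure is essential, show a trimmed one with diamonds and no ages or genotypes, say that it has been masked, and seek fresh consent from anyone still recognisable.

The people who declined results need the most care, because a parent's or child's genotype can reveal theirs even when their own symbol is blank. Have a genetic counsellor read the figures and text as a family member would, before any preprint goes up.

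Write first to the ethics committee, enclosing the 2011 form, information sheet and proposed figures. Ask whether controlled deposition is covered, whether overseas or commercial use is allowed, and whether anyone needs reconsenting. Then ask your data protection officer and contracts office about transfer agreements and institutional sign-off. Any recontact should go through the clinical team, worded so that it implies nothing about results.

If deposition is refused, offer access through an institutional committee under a data sharing agreement, and tell the editor early.

You can usually submit before this is settled, with something like: "Aggregate data are provided in the supplement. Individual-level and pedigree data are not public because of consent and privacy restrictions. Requests should be sent to [institutional contact] and are subject to ethics approval and a data access agreement." Add the accession at revision, and start now, since approval and deposition can take months.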